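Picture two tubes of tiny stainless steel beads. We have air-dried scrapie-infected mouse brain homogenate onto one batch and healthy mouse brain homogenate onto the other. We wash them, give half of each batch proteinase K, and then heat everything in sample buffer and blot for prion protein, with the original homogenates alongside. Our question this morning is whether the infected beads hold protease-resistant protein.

Those bead lanes are produced by digestion on the metal, where resistant protein can fade without changing position. Demand the textbook drop of 6–8 kDa, and you may miss it. Instead, ask which beads keep their signal. Both batches must start with clear bands. The enzyme must erase the healthy beads' signal, clear healthy homogenate and shift infected homogenate. Then any prion protein bands left from infected beads mean resistance, even at their original height. This behavior rests on limited evidence, so run those same controls whenever you change strain or surface.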